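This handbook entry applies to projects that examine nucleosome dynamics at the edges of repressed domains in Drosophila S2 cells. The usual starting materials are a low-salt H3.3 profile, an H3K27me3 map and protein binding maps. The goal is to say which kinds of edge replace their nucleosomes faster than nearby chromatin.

People usually equate H3.3 peaks with fast turnover, but at dCTCF-bound boundaries and several other classes in S2 cells, average low-salt H3.3 peaks where new-histone labeling dips.

1. Sort boundaries by proteins bound within 1 kb, because pooling hides differences. At GAGA factor sites, both signals rise.
2. Compare average H3.3 with S2 metabolic labeling across each class and its flanks, because abundance isn't a rate.
3. Display nucleosome density too, because a dip in nucleosome-poor chromatin doesn't establish slower turnover per nucleosome.
4. Record H3.3 peaks as enrichment, and judge turnover from labeling beside density.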